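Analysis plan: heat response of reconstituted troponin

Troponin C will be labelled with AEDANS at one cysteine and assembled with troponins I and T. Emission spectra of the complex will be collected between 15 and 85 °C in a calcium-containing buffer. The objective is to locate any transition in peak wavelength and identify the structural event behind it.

Interpretation will depend on a reference series from labelled troponin C alone. Equating a blue shift with burial assumes that dissociation would move emission the other way. That assumption fails for AEDANS on skeletal myosin LC1, which is approximately 5 nm bluer off the head than on it. The direction may vary with protein and site, so we will determine it for troponin.

Both preparations will be freed of unreacted dye. Replicate spectra of isolated subunit and unheated complex will be acquired with identical label position, buffer, calcium and temperature. The isolated subunit will then undergo the full heating programme.

Any blue step will be classified by three rules.

1. Where the isolated subunit is at no temperature bluer than the unheated complex, dissociation will be rejected as the sole cause, and burial or aggregation examined.
2. Where it is bluer, dissociation will be assigned only if a separate measure of association reproduces both the onset and the magnitude of the step.
3. All remaining cases will be reported as a thermal transition near the probe, with dissociation and burial unresolved.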